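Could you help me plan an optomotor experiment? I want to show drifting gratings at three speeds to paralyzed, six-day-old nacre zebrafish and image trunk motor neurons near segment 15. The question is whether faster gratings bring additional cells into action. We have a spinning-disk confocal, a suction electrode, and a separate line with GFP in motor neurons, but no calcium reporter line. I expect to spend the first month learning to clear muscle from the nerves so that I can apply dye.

Signals like the ones you want arise when an acetoxymethyl (AM) ester dye enters a neuron, is trapped by esterase cleavage, and brightens as calcium rises during firing. In the midbody at 4–6 days, most nearby motor neurons take up such dye when only the skin has been removed. You can therefore skip the month of surgical practice.

1. **Make the stock.** Dissolve 50 µg of Calcium Green-1 AM in 20 µL of 1:4 Pluronic F-127:DMSO, giving 0.25%.
2. **Remove the skin.** Anesthetize the larva and peel both sides around segment 15, leaving all the muscle in place.
3. **Load the cells.** Dilute the stock 1:50, to 50 µg/mL, and bathe the exposed muscle for one hour. That duration works, although a shorter one might also do.
4. **Wash.** Rinse thoroughly with zebrafish Ringer's solution.
5. **Prepare to record.** Paralyze and mount the fish with its view unobstructed. Wash out the anesthetic, which would otherwise suppress swimming activity.
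6. **Acquire.** Image at 20 Hz while recording a motor nerve, and interleave the three grating speeds.
7. **Analyze.** Calculate each cell's fluorescence change relative to baseline, align it to swim bouts, and compare the same cells across speeds.

Your age and region need no preliminary validation. If you later move toward the tail tip or use older fish, load Rhod-2 AM into a few GFP animals and count overlap across about three hemisegments. Look for what it gives in the larval midbody, namely dye in roughly 85% of GFP cells and no GFP in about 5% of dyed cells. Rhod-2 is said to report activity weakly, so reserve it for that check.

Since the exact coverage of Calcium Green-1 is still an open question, express recruitment as a fraction of labeled cells. Begin with skinned, undissected nacre larvae from your next clutch.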